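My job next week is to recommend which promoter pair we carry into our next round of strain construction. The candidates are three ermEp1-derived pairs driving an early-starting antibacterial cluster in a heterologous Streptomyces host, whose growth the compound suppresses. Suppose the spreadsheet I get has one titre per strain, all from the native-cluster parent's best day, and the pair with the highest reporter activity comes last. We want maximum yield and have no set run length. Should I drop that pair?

Before I drop anything, I need to know whether last place means less product or later product. The spreadsheet can't tell me, and a reporter value from one time says nothing certain about when production starts or stops.

In a few pamamycin-producing S. albus clones, this sort of swap delays production and stretches it past the parent's peak. My compound may behave differently, but I could be discarding our best pair.

So I'll ask for the parent and all three candidates, match their inocula, and grow them in triplicate. I'll measure product and biomass every 12 h from inoculation through 96 h, add an 18 h point, and let anything still rising run on. That covers a shift either way.

If I see a lag, I mustn't write that the promoters switch on late. Translation or precursor supply might be responsible, and I'd need RNA from the operons around onset to check.

If the curves differ, I'll first try separate harvests and recommend the pair that yields most at its own. Until then, all three stay.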